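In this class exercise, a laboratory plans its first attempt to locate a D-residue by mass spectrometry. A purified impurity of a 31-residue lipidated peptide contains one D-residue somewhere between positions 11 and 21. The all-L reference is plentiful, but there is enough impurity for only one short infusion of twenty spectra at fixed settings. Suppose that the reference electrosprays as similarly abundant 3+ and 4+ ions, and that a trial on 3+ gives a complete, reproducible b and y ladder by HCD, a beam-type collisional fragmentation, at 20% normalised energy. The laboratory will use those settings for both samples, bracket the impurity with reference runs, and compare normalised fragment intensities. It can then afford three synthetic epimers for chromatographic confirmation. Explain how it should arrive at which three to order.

The tempting method is to find the cleavage whose intensity changes most and order the epimers around it. That assumes a D-residue disturbs mainly its neighbouring bonds, so let's see what else could produce such a peak.

Drift could, but the bracketing references would expose it. Counting noise could, but twenty spectra give an estimate of that. Normalisation makes other fragments fall when a strong one rises, although this should appear as a broad common shift, which we can subtract.

Folding is harder to dismiss. A 31-residue ion with only three charges may curl around its protons, with the lipid contributing further contacts. Inverting one residue could rearrange that structure and change cleavage many positions away. The difference would be real, reproducible and visible in both b and y ions, just like a local effect. The complete ladder shows only that every bond can be observed, and an all-L reference cannot show where a stereochemical effect will land. Three neighbouring epimers could then all miss, with no impurity left for another infusion.

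Is there a choice that makes locality more likely? The 4+ ion is equally available. Greater charge repulsion should extend the chain and weaken distant contacts, while a more mobile proton should make cleavage less dependent on the fold. The differences might be smaller, but for choosing positions I would accept a smaller signal that is more likely to be in the right place. This is a physical expectation, and I am only moderately confident that it holds for this peptide.

I would therefore change the settings before spending the impurity. Use the plentiful reference to find the lowest energy giving a reproducible 4+ ladder across positions 10 to 22, then run the bracketed comparison there. Calculate each fragment's log intensity ratio, subtract the median shift, scale by its variability, and assign it to its bond. Score each residue by its two flanking bonds, excluding any achiral glycine. Order the three highest scorers from the 4+ data, treating them as candidates until chromatography finds a match.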